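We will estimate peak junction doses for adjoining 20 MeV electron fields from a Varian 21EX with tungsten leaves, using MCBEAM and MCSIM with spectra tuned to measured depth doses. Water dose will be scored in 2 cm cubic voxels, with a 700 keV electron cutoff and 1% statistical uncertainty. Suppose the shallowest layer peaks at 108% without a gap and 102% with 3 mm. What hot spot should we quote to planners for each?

Each scored value is the mean dose in a 2 cm cube. A junction hot spot forms where two penumbras overlap, and near the surface at 20 MeV it is likely to be only several millimetres to about a centimetre wide. The voxel averages that ridge with the normal dose on either side, and also averages over the first 2 cm of depth. The 1% statistical uncertainty describes the precision of this mean and says nothing about how far the peak lies above it.

The difference is large enough to matter. As a rough illustration, an 8% excess averaged over 20 mm corresponds to 16% if concentrated in 10 mm, or 32% in 5 mm. If the junction lies on a voxel boundary, the excess is split between two voxels and is understated further. With the 3 mm gap, adjacent hot and cold strips can cancel within one voxel, so 102% does not establish a uniform junction. The maximum may also lie below the shallowest layer, since the fields diverge and scatter into each other with depth. Tuning the spectra to depth doses does not validate these lateral gradients.

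We will rescore both arrangements with voxels about 1 mm wide across the junction and about 2 mm deep, keeping them long along the junction and adding histories to preserve precision. We will confirm that finer sampling no longer changes the peak, then compare with film profiles at several depths, recording the maximum, minimum and width.

We should quote neither 108% nor 102% as the hot spot. Within statistical uncertainty, they are only lower bounds, and the true peak without a gap is probably well above 108%. Planners should receive values for both arrangements from the finer calculation once film has confirmed it.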